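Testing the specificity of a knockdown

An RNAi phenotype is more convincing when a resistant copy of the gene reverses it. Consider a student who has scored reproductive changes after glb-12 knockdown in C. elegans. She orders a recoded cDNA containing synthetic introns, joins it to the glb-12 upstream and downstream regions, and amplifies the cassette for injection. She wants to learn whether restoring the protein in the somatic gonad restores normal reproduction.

Injected alone, this cassette could make a working protein look inactive. The glb-12 flanks need the gene's own introns to drive somatic gonad expression, and synthetic introns cannot fill that role. She can keep her construct. She should amplify intron 1, introns 2 and 3 together, and intron 4 from genomic DNA, then co-inject each purified product at 2–6 ng/µL with the cassette at 25 ng/µL and a marker. The pieces presumably join into one array. She should confirm expression in the somatic gonad before interpreting any failure to rescue.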